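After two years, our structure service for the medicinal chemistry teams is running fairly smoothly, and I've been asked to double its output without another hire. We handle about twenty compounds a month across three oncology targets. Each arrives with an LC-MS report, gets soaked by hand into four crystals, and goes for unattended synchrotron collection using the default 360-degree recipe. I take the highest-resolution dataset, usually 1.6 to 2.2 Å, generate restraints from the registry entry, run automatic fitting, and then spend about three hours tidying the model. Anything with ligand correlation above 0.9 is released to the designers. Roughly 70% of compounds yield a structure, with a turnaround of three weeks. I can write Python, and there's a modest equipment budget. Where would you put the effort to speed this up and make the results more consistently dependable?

I'd automate the tidying first, since forty compounds would mean about 85 hours monthly. Script DIMPLE, AceDRG, fitting and refinement against a curated reference for each target, then hand-correct only the binding site. Trial it on past datasets.

For dependability, replace the correlation cutoff alone with a short review of omit density, geometry, contacts and alternative poses. Wrong isomers can pass both LC-MS and 0.9, so request NMR when density disagrees. Choose datasets by completeness and ligand density as well as resolution, and compare early and late frames for radiation damage, especially with halogens or nitro groups.

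Spend the budget on a crystal-harvesting aid and pucks, and ship weekly. Try two crystals per compound on reliable targets, saving solubility checks and co-crystallization for the failing 30%.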